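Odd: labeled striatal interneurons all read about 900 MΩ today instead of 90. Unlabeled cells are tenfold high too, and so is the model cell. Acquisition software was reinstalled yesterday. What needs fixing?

The reinstall almost certainly reset a scale factor between your amplifier and acquisition software. A tenfold error on the model cell rules out the neurons, pipettes and solutions.

Restore the old configuration if you have a backup. Otherwise, connect the model cell and check these in order:

1. Check the input scaling and gain telegraphs. In voltage clamp, software expecting 5 V/nA from an amplifier delivering 0.5 V/nA gives exactly your error. Re-enable telegraphs or enter the correct factor. With working telegraphs, changing the output gain should leave the reported current unchanged.
2. Check the command scaling against the amplifier's external command sensitivity, commonly 20 mV/V and 400 pA/V on a MultiClamp. Request a holding level from the software and read the amplifier's own meter. A mismatch puts the fault in the command, while a match points to the input.
3. Verify both clamp modes, since they are scaled separately. With a 500 MΩ model cell, 10 mV should give about 20 pA at steady state, and 20 pA should give about 10 mV.

An old data file's header may list the previous settings. Recordings since the reinstall can be rescaled if only the input was wrong. If the command was wrong, the cells received different steps than intended, so repeat those protocols. Save a copy of the corrected configuration off the rig.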